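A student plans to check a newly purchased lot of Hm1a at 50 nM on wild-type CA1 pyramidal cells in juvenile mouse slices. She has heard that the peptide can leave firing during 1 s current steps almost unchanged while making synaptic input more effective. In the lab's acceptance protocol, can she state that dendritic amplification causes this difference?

**Can she name that cause?**

Only as a candidate. Hm1a does raise synaptic spike probability while step rates barely move, but probing near threshold might explain that without involving dendrites.

**What can she assert?**

Threshold falls a few millivolts, which most likely converts narrow misses into spikes.

**How should she check the lot?**

She should set Schaffer collateral shocks to fire each cell half the time, hold that intensity through wash-in, and track threshold with 10 ms somatic pulses. She should accept the lot as active if, across cells, probability rises and threshold falls relative to vehicle.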